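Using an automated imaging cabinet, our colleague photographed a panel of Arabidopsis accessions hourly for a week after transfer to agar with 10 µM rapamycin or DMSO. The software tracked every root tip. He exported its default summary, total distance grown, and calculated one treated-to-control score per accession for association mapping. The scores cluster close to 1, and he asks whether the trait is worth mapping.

Return to the tracks before abandoning the trait. Rapamycin's effect on agar may last only a day or two, possibly owing to precipitation, so a weekly total can bury variation under recovered growth. Support for this is sparse, but the stored images can test it.

Split each track into 24-hour increments. For every accession, divide mean treated growth by its own mean DMSO growth in the matching interval. If the ratios start low and approach 1, map the response from one early, inhibited window shared by the entire panel.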